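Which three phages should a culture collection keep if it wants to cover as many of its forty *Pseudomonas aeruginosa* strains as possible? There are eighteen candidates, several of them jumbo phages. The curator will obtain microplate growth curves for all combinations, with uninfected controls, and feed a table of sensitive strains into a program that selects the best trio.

Coverage is the union of three host lists, so missed hosts can change the winner. Define R(T) as infected area divided by control area through time T. Until the curves separate, R stays near one. Some jumbo phages lyse only after the control plateaus, so stopping there, as the conventional virulence index does, erases their contribution.

Fill the table using R(24 hours) < 0.8, a serviceable rule whose accuracy remains unproven, and store first crossing times separately as speed. Seek single plaques, using 0.3% top agar for jumbo phages. Then select the trio, flagging coverage without plaques as unconfirmed.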